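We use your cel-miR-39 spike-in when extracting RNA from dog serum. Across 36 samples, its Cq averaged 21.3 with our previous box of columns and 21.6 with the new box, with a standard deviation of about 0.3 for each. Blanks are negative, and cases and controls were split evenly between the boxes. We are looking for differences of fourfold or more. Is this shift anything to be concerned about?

No, that shift is nothing to worry about. A difference of 0.3 cycles corresponds to about 1.2-fold, whereas the fourfold changes you are looking for are about two cycles. The spread is equally tight with both boxes, your blanks are clean, and splitting cases and controls evenly means that the shift won't favour either group.

Carry on with the new columns and analyse all 36 samples together. Your usual spike-in normalisation should absorb a small recovery difference like this, and it is enough to record which box each sample came from.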